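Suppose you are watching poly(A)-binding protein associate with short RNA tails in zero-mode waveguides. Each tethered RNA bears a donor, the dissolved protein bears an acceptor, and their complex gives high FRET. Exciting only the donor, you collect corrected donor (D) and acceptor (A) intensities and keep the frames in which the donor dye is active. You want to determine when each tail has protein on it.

**Why would thresholding A/(A + D) mislead you?**

Labeled protein sticking to the waveguide increases A, even with donor-only excitation. The ratio climbs, and an empty RNA looks bound.

**What distinguishes real binding?**

Energy transfer makes D fall as A rises. Sticking leaves D where it was.

**How should you assign frames?**

Compute A × (D − D0)², taking D0 as that molecule's median unbound donor level. Without a donor drop, the product is nearly zero. Pick one threshold for each trace, between its baseline and clear events, and count frames exceeding it as bound.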